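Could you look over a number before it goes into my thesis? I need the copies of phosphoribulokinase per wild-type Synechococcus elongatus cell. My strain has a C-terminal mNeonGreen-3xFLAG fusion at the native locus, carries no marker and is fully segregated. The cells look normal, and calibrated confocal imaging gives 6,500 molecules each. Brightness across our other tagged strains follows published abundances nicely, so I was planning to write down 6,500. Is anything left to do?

Yes. Your best estimate for wild type is about 13,000. In S. elongatus, expect a protein carrying this C-terminal tag to be roughly half as abundant as normal, even if it is a Calvin cycle enzyme edited without a scar. Your agreement with published abundances cannot exclude this, because halving every value leaves a correlation unchanged. Here is how I would proceed.

1. Keep using the segregated, markerless strain for counting. Strains that retain a selection cassette tend to be brighter.

2. Divide your count by r, the abundance in the tagged strain relative to wild type. With no measurement, take r as 0.5, giving 6,500 / 0.5 = 13,000. This is the step that matters most, and better optical calibration cannot replace it.

3. Label that figure provisional. Support for the factor is limited, and your protein could be unaffected or more strongly reduced.

4. For a thesis, measure r if you can. Grow about four replicates of each strain together under matched conditions, run whole-cell lysates through mass spectrometry, and compare native peptides present in both forms of the enzyme.

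5. Normalize to the bulk proteome. Look at the partners Gap2 and CP12, but do not use them as loading controls. An untagged partner can fall with the fusion, leaving normal stoichiometry at reduced abundance. Carbon flux may differ too.

6. Run a western blot that can detect free mNeonGreen, which would inflate your count. Then divide your corrected number by an independent absolute value from similarly grown untagged cells, if one exists, and see whether the ratio is near one.

For your other strains, adopt a common factor only if several unrelated proteins give similar ratios. Do not use the default for Sec-exported proteins or for fusions that mislocalize, change cell shape or fail to segregate.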